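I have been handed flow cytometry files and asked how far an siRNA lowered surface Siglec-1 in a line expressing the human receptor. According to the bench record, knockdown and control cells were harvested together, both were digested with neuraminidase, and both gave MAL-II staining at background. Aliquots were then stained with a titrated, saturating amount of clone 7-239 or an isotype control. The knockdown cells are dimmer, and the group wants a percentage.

Can I read dimmer staining as less receptor? With 7-239, I would hesitate if the samples differed in sialylation. Siglec-1 binds sialic acids on its own cell, and this can hide it from that clone despite the antibody's nanomolar affinity. Had I been comparing digested cells with undigested ones, I would want clone 7D2, which changes little with desialylation, to judge abundance.

Here, though, both samples were digested, and the lectin signal is at background in each. The masking ligands have been stripped from both sides of the comparison, so they cannot account for the gap. The ordinary calculation applies, and the files contain everything I need.

I will gate on live single cells and subtract each sample's isotype median from its 7-239 median. Percent knockdown is then 100 × (1 − corrected knockdown median / corrected control median). I will work that out for each independent transfection and send back the average and spread, described as a reduction in surface Siglec-1.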